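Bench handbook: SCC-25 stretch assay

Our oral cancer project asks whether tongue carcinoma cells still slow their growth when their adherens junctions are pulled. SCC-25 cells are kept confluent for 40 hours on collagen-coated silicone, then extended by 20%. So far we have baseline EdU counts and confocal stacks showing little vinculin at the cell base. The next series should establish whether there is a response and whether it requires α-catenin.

An EdU count from a stretched sheet reflects both junction and matrix signals. Even vinculin-poor cells can activate focal adhesion kinase (FAK) through the matrix, stimulating enough growth to offset junctional inhibition. Unchanged counts are therefore ambiguous.

1. Prepare four sets of static and stretched chambers. One gets vehicle, and three get PF-573228, initially at 10 µM, to remove the competing signal.
2. Use control-knockdown and α-catenin-knockdown cells in two of the inhibited sets, since junction dependence may only show with FAK blocked.
3. Dose two hours ahead and never wash out, so that FAK stays suppressed.
4. Stretch for six hours, then two more with 10 µM EdU, to label cells under load.
5. Image basal FAK pTyr925 in duplicate chambers to confirm activation and its blockade.
6. Compute R, the stretched labeled fraction over the static one, to account for each treatment's baseline. Compare log R across at least four experiments. Look for R dropping below one with drug and recovering with α-catenin loss.

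Not every lab sees this pattern. Establish it in SCC-25, and cross-check with another way of inhibiting FAK.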